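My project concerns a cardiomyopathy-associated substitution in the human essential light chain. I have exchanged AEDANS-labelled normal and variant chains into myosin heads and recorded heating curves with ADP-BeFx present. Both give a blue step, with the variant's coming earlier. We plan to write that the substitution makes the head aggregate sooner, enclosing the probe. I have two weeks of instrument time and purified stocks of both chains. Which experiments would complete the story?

Spend the first day on four unheated spectra: normal and variant chain, each free and bound. AEDANS can be bluer on the free chain, so your variant may be letting go earlier. The direction of the step cannot distinguish that from enclosure in aggregates. The precedent is narrow, and a substitution could alter the dye's surroundings, so each chain needs its own references. If a pair is indistinguishable, release is not a sufficient explanation for that chain.

Next, collect melts at a fixed 1°C/min, since irreversible denaturation makes midpoints depend on rate. Excite at 365 nm, rescale I450/I535 to run from zero to one and obtain the midpoint T0.5 and width d from P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Include both chains without heads to check that neither produces a step alone.

Finish the week by adding as much αB-crystallin as myosin head by weight. Delayed aggregation with unchanged dye midpoints would argue against your draft.

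In the second week, test additional labelling sites, both beside the interface and away from it. Agreement among sites suggests an event involving the whole chain.

Also remove portions during heating, chill them and spin them at 140,000 g for 20 minutes. Examine the supernatants by electrophoresis for light chain that outlasts the heavy chain. This can undercount release because aggregates may capture free chains. It also relies on aggregation, so do not use it to resolve small temperature differences.

Close with calorimetry and crystallin-free tryptophan scans, since the chaperone's tryptophan would interfere. I320/I365 locates motor-domain melting, which should follow the dye step by a few degrees. The first calorimetric transition should roughly coincide with that step.

If everything fits, write that the variant probably dissociates at a lower temperature as the regulatory domain unfolds. These experiments cannot say whether unfolding triggers release.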